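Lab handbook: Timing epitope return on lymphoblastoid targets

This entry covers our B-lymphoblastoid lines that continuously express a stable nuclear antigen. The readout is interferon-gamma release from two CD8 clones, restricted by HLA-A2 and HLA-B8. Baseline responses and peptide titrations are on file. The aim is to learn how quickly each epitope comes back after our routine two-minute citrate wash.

1. Check the restriction. Class II epitopes may withstand brief washes, and would call for 20 minutes on ice in pH 3.1 citrate/phosphate. Both clones here read class I, so the routine wash is appropriate.
2. Treat for two minutes, neutralise with excess medium and wash, because prompt neutralisation protects the cells.
3. Fix one portion immediately to verify that recognition has gone.
4. Reculture the remainder and fix at intervals, which preserves each time point.
5. Divide by unstripped responses, after subtracting antigen-negative background from both, to obtain fractional recovery.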